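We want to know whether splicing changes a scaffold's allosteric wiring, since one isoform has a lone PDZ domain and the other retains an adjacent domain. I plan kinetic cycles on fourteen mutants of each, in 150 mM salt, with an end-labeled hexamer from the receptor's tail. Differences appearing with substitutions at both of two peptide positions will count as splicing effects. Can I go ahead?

Look at what your two confirming tests have in common: both use the same cut-down partner. When a quantity depends on the whole assembly, tests that share a component can agree because of that component.

Both substitutions sit in a hexamer with a dye close to the protein. Your rule could therefore pass a difference confined to that complex, and you would claim too much for splicing. Strong couplings can show up at two ligand positions yet be absent with a longer peptide that binds equally well. This is unexplained and may not apply to your scaffold, but your design cannot tell.

Make one addition first. Order the receptor's last fifteen or so residues, with the same label and substitutions, and repeat the candidate cycles and several near-zero ones in both isoforms. Calculate the isoform difference separately for each length, with propagated errors. Change your rule so that a splicing effect must persist at both lengths, and describe anything else as particular to the ligand that shows it.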